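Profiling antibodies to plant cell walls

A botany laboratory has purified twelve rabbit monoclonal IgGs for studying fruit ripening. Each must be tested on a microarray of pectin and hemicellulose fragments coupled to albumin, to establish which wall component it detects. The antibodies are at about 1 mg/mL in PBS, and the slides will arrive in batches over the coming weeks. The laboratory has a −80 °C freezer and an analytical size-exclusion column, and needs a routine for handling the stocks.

Most people would freeze the stocks in PBS, thaw them as needed, and accept any that still give one size-exclusion peak. However, unprotected freezing can give IgG new binding that looks convincingly selective while the chromatogram hardly changes. The antibodies need protection before the first freeze, and their quality must be judged on the array.

1. Keep any acid elution brief and neutralize promptly, since minutes at pH 2.5 can cause similar artifacts. Follow with preparative size exclusion if possible.
2. Measure the concentration, then reserve an unfrozen portion to profile on the first slides.
3. Mix four volumes of antibody with one of 1 M trehalose, giving 0.2 M, and multiply the concentration by 0.8. Alternatively, mix nine volumes with one of 10% bovine serum albumin (BSA), giving 1%, and multiply by 0.9.
4. Choose trehalose if absorbance readings, chromatography or labeling will follow. BSA suits binding buffers that already contain it. For a suspected glucan binder, use BSA or compare both, because competition by trehalose is untested.
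5. Freeze 20 µL aliquots quickly, store them at −80 °C, and thaw each once in water.
6. Include an IgG against a known protein, purified and stored identically. Also compare fresh and repeatedly frozen, unprotected portions of this control. Spots that appear after the stress are this array's artifact-prone spots.
7. Distrust binding that appears in the control, depends on one linker, or follows charge, which matters with acidic pectins. Support from related structures makes a hit more credible.
8. Set aside antibodies that bind only artifact-prone spots. This may exclude a true binder, so retest valuable ones after preparative size exclusion or fresh expression. Confirm hits by another assay.

Stabilizers limit damage but are not known to reverse it. The evidence covers few antibodies and only rapid freezing cycles, so check stored rabbit IgG against its early unfrozen profile.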